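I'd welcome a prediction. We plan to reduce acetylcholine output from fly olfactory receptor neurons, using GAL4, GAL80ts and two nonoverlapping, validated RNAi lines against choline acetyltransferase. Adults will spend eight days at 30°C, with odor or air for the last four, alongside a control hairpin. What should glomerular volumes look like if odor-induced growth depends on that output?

Off-target knockdown is the usual objection, but your two independent hairpins address it, provided they agree.

A week or more of full induction in the neurons being measured raises another question. An agent that harms cells does more harm the longer and harder it is applied, and the loss can masquerade as a specific effect. With tetanus toxin, this schedule can injure olfactory axons and would probably obscure their growth.

That problem belongs to the toxin, though, with warmth merely raising its dose. You are using RNAi, for which eight days at 30°C is a workable schedule in these neurons.

If your hypothesis holds, expect odor to enlarge control glomeruli, with less growth or none in both knockdowns. Keep the induction as written, normalize each volume to the median of air-exposed flies of its own genotype, and compare growth across genotypes.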